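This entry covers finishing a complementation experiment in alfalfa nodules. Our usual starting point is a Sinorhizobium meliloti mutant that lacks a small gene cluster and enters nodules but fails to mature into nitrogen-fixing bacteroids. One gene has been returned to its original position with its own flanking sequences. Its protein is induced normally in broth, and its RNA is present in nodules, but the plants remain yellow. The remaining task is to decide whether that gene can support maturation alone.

1. Immunostain the protein in bacteria taken from nodules. Normal induction in broth and RNA in the plant can both coexist with undetectable protein in the plant.
2. Include parallel plants carrying wild type, the deletion and an intact-cluster restoration. The last shows how much protein accompanies rescue, so preserve gene order, spacing and ideally copy number.
3. Harvest when wild type expresses the protein, including before development diverges if possible. Later absence could either cause arrest or result from it.
4. Stain broth-grown cells with identical settings to confirm that detection works. Use nodule-derived deletion cells to define background.
5. Group cells by morphology, then compare intensity, location and positive fraction. Otherwise, differences in maturity can masquerade as differences in expression.
6. Conclude insufficiency only if expression is proper and the intact cluster rescues. Absence from a normally positive stage implicates the construct. Whenever protein is absent or unmeasured, record sufficiency as unresolved.

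This precaution comes from limited evidence in Leishmania. Comparing your broth and nodule slides checks whether it applies here.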